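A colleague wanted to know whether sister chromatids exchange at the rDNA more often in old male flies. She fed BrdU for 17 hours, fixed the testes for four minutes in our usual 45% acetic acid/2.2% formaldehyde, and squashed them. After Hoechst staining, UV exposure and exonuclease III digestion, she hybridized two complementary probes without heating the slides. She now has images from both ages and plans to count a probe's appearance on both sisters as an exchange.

Signal on both sisters can come from exchange, but also from fixation. Even four minutes in 45% acetic acid can permit hybridization without BrdU, probably because acid breaks let the exonuclease digest either strand. Her images could therefore mimic or conceal exchanges. She should prepare new testes in 13% acetic acid/4% formaldehyde for 4–5 minutes. This recipe rests on practical experience, and the artifact's size is unmeasured, so she should also take BrdU-free testes through every step. Those slides must be essentially blank before she compares ages.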